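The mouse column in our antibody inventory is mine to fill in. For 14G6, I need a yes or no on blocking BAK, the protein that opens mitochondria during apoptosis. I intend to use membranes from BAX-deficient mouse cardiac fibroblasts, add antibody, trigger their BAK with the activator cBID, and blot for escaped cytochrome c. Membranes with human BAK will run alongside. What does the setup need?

Ordinarily I would bind the antibody on ice, but that could earn it a false no. Cold binding works for human BAK in fibroblast membranes, while efficient binding and blocking of mouse BAK there takes 30 °C. A good human lane would only mislead me.

I'll borrow the cold recipe's 0.1 mg/mL and 30 minutes as a first guess, and warm controls lacking antibody, cBID or both in parallel. The inventory entry will come from membranes held with 14G6 at 30 °C before cBID goes in.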